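A virologist would naturally assume that more of HIV's structural protein in the culture fluid means more particles. But stop that protein attaching to membranes with a drug, and its level can rise while particles dwindle. Unassembled protein probably leaks out, and the antibody detects it just the same. A number can be inflated by the very thing it was supposed to exclude. Let's take that to the formulation bench.

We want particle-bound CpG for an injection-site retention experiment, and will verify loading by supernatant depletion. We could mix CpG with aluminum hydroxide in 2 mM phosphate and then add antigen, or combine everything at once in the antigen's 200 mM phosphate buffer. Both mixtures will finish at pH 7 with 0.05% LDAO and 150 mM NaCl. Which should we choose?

Ask what our verification actually sees. It sees material leave the liquid, and so it scores unwanted departures as successes. Adsorbed CpG stands for the true particles, and otherwise insoluble CpG for the stray protein. In the second mixture, high phosphate turns the adjuvant negative and leaves CpG free. Any depletion there could persuade us to inject material that was never properly loaded.

The reason is that 0.05% LDAO can pull free CpG from solution, probably by precipitation, even in neutral saline with nothing to see. So choose the first route, and exchange the antigen into low-phosphate buffer beforehand so that the finished mixture stays near 2 mM phosphate. With 0.3 mg/mL CpG and 0.75 mg/mL adjuvant, expect essentially complete binding, which appears to be protective. Confirm it before adding antigen. Because other laboratories' results are mixed, also test CpG without aluminum, with and without LDAO, remembering that a control containing detergent can be depleted too. Then recheck recovery in the finished formulation and during storage.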